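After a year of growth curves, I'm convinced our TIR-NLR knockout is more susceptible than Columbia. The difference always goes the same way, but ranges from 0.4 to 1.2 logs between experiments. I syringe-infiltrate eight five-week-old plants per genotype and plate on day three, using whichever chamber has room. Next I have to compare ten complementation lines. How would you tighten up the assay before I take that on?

Book one chamber for the whole series, since temperature and humidity both affect TIR-NLR resistance and chamber hopping is your likeliest source of variation. Your phenotype sounds real, and some of that range is ordinary sampling noise, but a 0.4-log week would make rescue hard to judge.

Sort your old results by chamber and copy the conditions that separated the genotypes best, or start with ten-hour days and about 70% humidity. Log temperature at leaf height, because backup resistance in Columbia, partly from SNC1, can mask an rps4 knockout at 22°C yet fail at 24°C. That varies between labs and may not apply to your receptor, so first grow and infect your two genotypes at each temperature, and keep whichever gives the wider gap with Col-0 still resistant.

Randomise genotypes across trays, water the day before, and infiltrate three matched leaves at the same time each morning. Keep the dose fixed, typically OD600 0.001 for an avirulent strain or 0.0002 for a virulent one, and plate the inoculum to check it. Standardise time under lids too, and pool discs to give one value per plant.

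Run the lines in two batches of five, each with Col-0 and the knockout. Use twelve plants per line and sixteen per control, since every comparison depends on the controls, and repeat three times with the lines reshuffled. Analyse log counts with experiment as a block, comparing each line with both controls. Being indistinguishable from Col-0 doesn't by itself show rescue.

If that's too much plating, check expression first and take forward three or four homozygous, single-locus lines near native levels. Avoid stunted ones, because NLR overexpression can cause autoimmunity that mimics complementation.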